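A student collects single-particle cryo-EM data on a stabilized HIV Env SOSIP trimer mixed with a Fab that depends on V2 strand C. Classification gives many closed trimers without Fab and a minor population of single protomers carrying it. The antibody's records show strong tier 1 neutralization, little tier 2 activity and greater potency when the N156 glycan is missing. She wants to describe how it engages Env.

**1. Do these particles show that the Fab splits trimers?**

No. Neighboring protomers may block its epitope in closed Env, leaving only stray protomers available. In occluded-open Env, the protomers rotate outward but remain assembled, with V1V2 still over V3. Better neutralization without N156, an apex-stabilizing glycan, suggests that the Fab needs this state.

**2. What should she do before collecting more movies?**

She should superimpose her Fab-protomer reconstruction on closed and occluded-open models. If only the closed model clashes, she should make an N156Q trimer, retaining N160 and the other stabilization. Intact complexes may then become plentiful. Some N156 mutants bind PGT145 poorly and form more non-native particles, so she must test binding before using that column. If it is weak, 2G12 is an alternative, provided it binds. After size exclusion, she should verify intact trimers by EM before adding Fab.

**3. How can she test the explanation?**

She should image the matched parent with Fab and the mutant alone. Support comes from only a few low-resolution structures, and another Env strain may be necessary.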